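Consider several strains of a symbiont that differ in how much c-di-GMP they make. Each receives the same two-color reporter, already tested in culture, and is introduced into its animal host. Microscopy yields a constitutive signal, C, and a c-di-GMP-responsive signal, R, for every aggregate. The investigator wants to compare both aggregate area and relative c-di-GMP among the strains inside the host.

Write observed area as A × f(E), where A is undisturbed area and f is the effect of reporter expression E. Because E rises with c-di-GMP, f need not cancel between strains, and rankings can reverse. Culture cannot establish f in the host, and evidence about its size is thin.

Therefore, measure A in separate animals given GFP-only versions, matching dose and timing. Compare area, number and compactness between each strain's versions, highest signal first. Only where they match, calculate (R − background)/(C − background). Elsewhere the ratio describes disturbed cells, so report the host level as not reliably measured.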